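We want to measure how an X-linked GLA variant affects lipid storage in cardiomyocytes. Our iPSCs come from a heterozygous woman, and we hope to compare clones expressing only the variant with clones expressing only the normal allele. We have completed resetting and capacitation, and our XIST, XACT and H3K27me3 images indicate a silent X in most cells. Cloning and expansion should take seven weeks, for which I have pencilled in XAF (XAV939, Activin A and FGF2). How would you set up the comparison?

Change the expansion medium to E8 before anything else. Your comparison requires the silent allele to stay off, and seven weeks in XAF can be enough to lose XIST altogether, despite its Wnt inhibitor. If normal GLA then reactivates in a variant clone, it could hide the storage defect.

Freeze starting stocks, derive clones in E8, and follow XIST by qPCR every few passages. Repeat your three-marker imaging after three weeks and before differentiation. Favour clones that retain overlapping XIST and H3K27me3 domains, even with biallelic XACT, which can outlast recent inactivation. Set aside those losing both domains.

Next, establish which GLA allele each clone uses by single-cell allelic expression, and confirm it in the cardiomyocytes. Inactivation may be skewed, so you might not recover both types. Compare storage across several verified clones of each type if you do.

Differentiate early. E8's benefit is temporary and not established across lines, so let your own counts guide you. Resetting also strips most imprints, so avoid conclusions that depend on them.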